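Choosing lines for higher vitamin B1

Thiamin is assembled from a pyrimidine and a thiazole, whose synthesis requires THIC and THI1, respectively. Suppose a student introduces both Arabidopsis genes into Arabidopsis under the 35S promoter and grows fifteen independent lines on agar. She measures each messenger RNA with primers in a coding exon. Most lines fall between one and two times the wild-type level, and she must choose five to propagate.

A coding-region signal is the sum of native and transgenic transcripts, and a sum can stay constant while its parts change. When both branches of this pathway are boosted, the native genes appear to be turned down. A riboswitch responsive to thiamin pyrophosphate (TPP) accounts for THIC, while THI1 declines without one, for unknown reasons. An unremarkable line may thus hold over tenfold more free thiamin than wild type.

The student should base her choice on two further measurements. The first is qPCR of a transcribed segment found only in each construct, with wild type as the negative control and a weak, established overexpressor as calibrator. The second is LC–MS/MS of free thiamin, thiamin monophosphate and TPP in seedlings harvested alongside those used for RNA. She should favor expressing lines with high thiamin, and also report the molar sum of the three forms. Free thiamin normally makes up only a few percent of that sum.

Native repression has been inferred rather than directly shown in such lines. Assaying an untranslated region absent from the constructs would test it.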